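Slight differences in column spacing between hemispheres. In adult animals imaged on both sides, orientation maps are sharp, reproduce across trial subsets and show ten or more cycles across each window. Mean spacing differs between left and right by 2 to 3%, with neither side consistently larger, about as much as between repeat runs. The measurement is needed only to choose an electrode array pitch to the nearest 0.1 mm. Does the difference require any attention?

No, it needs no attention. The hemispheres differ by about as much as repeat runs do, and neither side is consistently larger, which is what ordinary measurement scatter looks like. Sharp, reproducible maps with ten or more cycles per window are a sound basis for the estimate.

The difference is also too small to matter for the array. For a spacing of 0.7 to 1.2 mm, 2 to 3% comes to roughly 0.015 to 0.035 mm, well below your 0.1 mm step. If the pitch is a fraction of the spacing, the effect shrinks further.

Average left and right within each animal, take the mean across animals, and use one pitch for both sides. If you want neighboring electrodes to sample different orientations, avoid a pitch close to the full repeat distance. Resolving the map's layout takes less than half that distance, and a quarter is comfortable, so a 0.8 mm spacing would suggest a 0.2 mm pitch. Should you land between two sizes, take the finer for denser sampling or the coarser for more coverage, and go ahead with the order.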